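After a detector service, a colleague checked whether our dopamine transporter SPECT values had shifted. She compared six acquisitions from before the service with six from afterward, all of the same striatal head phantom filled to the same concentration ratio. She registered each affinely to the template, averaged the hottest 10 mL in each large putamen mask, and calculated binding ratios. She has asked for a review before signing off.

Most people would simply compare the mean ratios before and after, and that is right here. A fixed hottest volume misleads when head sizes differ, because affine registration leaves smaller heads with larger striata and inflated ratios. That calls for multiplying the volume by the native-to-template determinant raised to 0.6. She scanned one phantom throughout, so its registered striatal size is essentially constant. She should keep 10 mL and judge the difference, with its confidence interval, against our usual tolerance.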